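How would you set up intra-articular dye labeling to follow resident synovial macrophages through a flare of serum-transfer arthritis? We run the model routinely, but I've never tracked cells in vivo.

I'd label one knee with phagocyte-selective PKH26-PCL five to seven days before serum transfer, letting injection inflammation settle. Use the ankle if your knees inflame inconsistently.

- Practice on cadavers with Evans blue. Under isoflurane, inject about 5 µL through the patellar tendon, or 2 µL per ankle, using a 33-gauge needle.
- Pilot roughly 2 to 20 µM in Diluent B, confirming that blood monocytes stay negative.
- Give the opposite joint vehicle, and include labeled nonarthritic mice.
- Harvest about five mice each at baseline, peak and resolution, staining for CD45, CD64, Ly6G, Ly6C, VSIG4 and TIM4.

Expect preferential lining labeling, and check it in detergent-free cryosections. Division dilutes dye and recruits can eat labeled cells, so confirm key findings with Cx3cr1-CreER fate mapping after a four-week tamoxifen washout.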